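A reaction that performs well on clean material can be stifled by the other contents of a real sample.

In sequencing library preparation, the enzyme mix USER II opens hairpin adapters so that DNA can be copied. It cuts free adapter efficiently, but cuts little product in a finished, heated ligation. An unidentified leftover probably inhibits it, and column purification restores cutting.

In DNA repair assays, purified enzymes act readily on a small amount of surface-bound DNA, while nuclear extract can appear less active the more is added. Other proteins probably occupy the DNA, and supplying competitor DNA brings the activity back. In each case, the clean control gives no warning.

Exercise

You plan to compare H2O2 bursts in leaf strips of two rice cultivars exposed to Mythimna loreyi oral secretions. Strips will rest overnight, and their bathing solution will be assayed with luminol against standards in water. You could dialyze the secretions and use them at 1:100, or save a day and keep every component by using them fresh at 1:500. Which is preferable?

Solution

Keeping every component means sending every component into the measurement, where some may lower the signal. The secretions correspond to the spent ligation or nuclear extract, and the peroxide standards to the reassuring clean controls. Even at 1:500, crude secretions suppress luminol light, and both cultivars could appear unresponsive.

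The comparisons cannot tell us which cleanup to choose. Here the interference apparently comes from small molecules that quench light, and dialysis relieves it while retaining elicitor activity. Heating is unlikely to help, and further dilution weakens the stimulus.

Take the first option, accepting that small elicitors may be lost. Spin at 14,000 × g for 10 minutes at 4°C, then dialyze overnight against cold water in 3.5 kDa tubing. Apply the contents at 1:100, adjusted for any volume increase. Measure beforehand and at one, three and five hours, alongside water-treated strips of each cultivar.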